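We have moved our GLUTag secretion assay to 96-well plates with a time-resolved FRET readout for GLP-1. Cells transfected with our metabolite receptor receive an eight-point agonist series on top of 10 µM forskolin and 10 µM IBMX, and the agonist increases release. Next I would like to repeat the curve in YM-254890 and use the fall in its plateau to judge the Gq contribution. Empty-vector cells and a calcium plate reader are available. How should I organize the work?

Build the curves on 300 nM PMA, a phorbol ester, in place of forskolin/IBMX. YM lowers forskolin/IBMX-driven release from GLUTag cells even without your receptor, so the plateau could fall with agonist action fully intact. This persists at 100 nM YM, whichever instrument measures the peptide. PMA gives roughly fourfold stimulation over two hours in 1 mM glucose, with no detectable loss to YM.

1. Set the inhibitor dose on your calcium reader. Pretreat for 15–30 minutes, titrate around 100 nM, and take the lowest concentration that nearly abolishes the agonist signal. Calcium responses to 15 mM KCl should survive.

2. Give each secretion plate buffer wells, PMA wells, and PMA with the agonist series, all with vehicle and with YM. Do this for receptor and empty-vector cells. Before fitting curves, verify that YM has spared the PMA-only wells.

3. Make sure the agonist still has a measurable effect over PMA. If it does not, pilot 50 mM KCl, which largely escapes suppression but is less well tested. A result obtainable only with forskolin/IBMX remains provisional until confirmed genetically.

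4. At each dose, calculate 100 × (release with stimulus and agonist / release with stimulus alone − 1), keeping vehicle and YM groups separate. Compare curves across independent experiments. Flattening under YM supports Gq involvement, while an unchanged curve despite calcium blockade argues against it. Inspect the GLP-1 concentrations too, because ratios cannot fully repair a badly depressed reference response.

5. Test Gi/o on parallel plates with 100 ng/mL pertussis toxin overnight, checking that it relieves inhibition by 1 µM somatostatin. Forskolin/IBMX can stay on these plates because the toxin spares its response. Read secretion here too, since calcium and cAMP need not track release.

The evidence is limited to YM in GLUTag cells, so repeat the stimulus check if you change either.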